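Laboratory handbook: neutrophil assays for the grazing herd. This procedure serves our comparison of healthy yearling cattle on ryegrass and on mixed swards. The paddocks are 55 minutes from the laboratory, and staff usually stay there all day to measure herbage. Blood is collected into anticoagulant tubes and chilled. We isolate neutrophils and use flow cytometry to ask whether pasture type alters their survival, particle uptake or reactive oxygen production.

1. **Begin isolation within three hours of the first bleed.** Refrigeration in acid citrate dextrose or EDTA will not hold neutrophils until evening. Many preparations drop below 80% viability by six hours, and most by twelve.
2. **Book a driver and work backwards.** Deduct the 55-minute journey and 45 minutes for packing, handover and contingencies. This permits 80 minutes of bleeding. Any remaining animals form another batch.
3. **Alternate pasture groups and note every delay.** Uptake readings change even inside the permitted period.
4. **Stain with a granulocyte marker, annexin V and propidium iodide.** Gate out debris only, then calculate double-negative neutrophils as a share of all neutrophils. Dye exclusion alone overlooks early apoptosis.
5. **Standardise and record medium glucose.** It increases reactive oxygen production and could obscure deficits.
6. **Verify the timetable each season.** The limit comes from a small evidence base in healthy heifers. Process duplicate tubes fresh and at the longest expected hold, and count individual passes, because means hide failures. Plot study results against delay as well.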